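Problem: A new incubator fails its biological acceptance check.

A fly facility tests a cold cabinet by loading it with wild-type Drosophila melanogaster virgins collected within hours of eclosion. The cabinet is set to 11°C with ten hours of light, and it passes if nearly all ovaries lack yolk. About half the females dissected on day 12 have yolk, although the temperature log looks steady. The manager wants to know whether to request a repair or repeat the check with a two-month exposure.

Likely cause: The check was made before arrest took hold. Under these conditions, expect yolk in roughly half of females at one to two weeks, in the fewest near three weeks, and in about half again by six to nine weeks without any warming. A working cabinet could therefore fail the two-month check too. Early yolk is probably resorbed before arrest later weakens, although resorption is an inference because each female is dissected only once.

What to do:

1. Load fresh, newly eclosed virgins and sample at 0, 1, 2, 3, 4, 6 and 9 weeks. If you can afford only one date, start with three weeks.

2. Allow at least four independent vials of about ten females per date, plus extras for controls.

3. Score a female as positive if any egg chamber is at stage 8 or beyond. Record the most advanced stage and any degeneration. Keep the cutoff fixed, since changing it changes the curve.

4. Calculate the positive fraction p among n females and its standard error, sqrt(p(1−p)/n). Forty females give a 95% margin of about 15 percentage points near one half, before variation between vials.

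5. Check the scorer. Newly eclosed females should lack yolk, and females kept for a week at 25°C should all have it.

6. Rewarm a spare group after three weeks and look for some mature eggs within a week. Recovery after six weeks of cold can remain incomplete even two weeks later.

7. Schedule future checks at the minimum you find, and locate it again whenever you change strains. Some wild types fall below one in ten, while some white-eyed stocks stay near four in ten.

These planning figures come from one laboratory and may not apply to other temperatures, older females or other species. Early or late yolk alone does not justify a repair.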